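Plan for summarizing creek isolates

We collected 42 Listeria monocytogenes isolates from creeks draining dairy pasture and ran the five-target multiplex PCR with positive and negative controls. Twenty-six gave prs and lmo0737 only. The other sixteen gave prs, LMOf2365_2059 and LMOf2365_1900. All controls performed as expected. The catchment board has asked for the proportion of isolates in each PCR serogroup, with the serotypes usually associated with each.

We will interpret the gels with the standard key. That key needs independent support when an isolate shows only prs and LMOf2365_2059, because the apparent 1/2b may be a 4b strain lacking LMOf2365_1900 or a 1/2a strain that has lost lmo0737 and gained LMOf2365_2059. Such isolates call for core-genome comparison or full O and H serology.

None of our isolates has that pattern. Every isolate carrying LMOf2365_2059 also carries LMOf2365_1900, and every remaining isolate retains lmo0737. There is also no isolate combining lmo0737 with LMOf2365_2059 that would need flagging. We therefore have no provisional 1/2b group to resolve, and will not add sequencing or serology.

The 26 isolates with prs and lmo0737 will be reported as serogroup IIa, comprising 1/2a and the less common 3a. The other sixteen will be reported as IVb, comprising 4b and the less common 4d and 4e. Each count will be divided by 42, and the table will list the observed bands and name multiplex PCR as the typing method.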